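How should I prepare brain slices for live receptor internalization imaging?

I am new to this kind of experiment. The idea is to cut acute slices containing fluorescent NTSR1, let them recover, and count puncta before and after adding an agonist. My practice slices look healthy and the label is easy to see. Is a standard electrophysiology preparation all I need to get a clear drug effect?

Make one addition: keep 1 μM SR48692, a reversible antagonist, in the recovery and holding bath. Slicing probably releases native peptide, so unprotected receptors can internalize early, raising your baseline and shrinking the apparent effect.

Withdraw the antagonist only when you transfer a slice for imaging. Take the baseline in drug-free ACSF, then add 10 μM PD149163 and follow puncta for an hour. Whatever antagonist carries over will not stop a clear response at that concentration. The benefit has not been quantified, so try a few slices without pretreatment alongside.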